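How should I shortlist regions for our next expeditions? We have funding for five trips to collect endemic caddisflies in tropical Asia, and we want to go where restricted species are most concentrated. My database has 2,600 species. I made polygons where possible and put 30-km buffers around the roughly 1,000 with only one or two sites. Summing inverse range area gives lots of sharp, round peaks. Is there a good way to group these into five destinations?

Those round peaks are probably your buffers. Single records usually understate ranges, so inverse area inflates previously visited sites, and your shortlist would retrace old expeditions.

First rescore all species as 1/(A + c), where A is range area. Start with c = 60,000 km². It must dwarf the 2,827 km² buffer because the real ranges may do so too. This is only a rule of thumb, so also try 0, 5,000, 15,000, 30,000 and 120,000. Just doubling a small constant can preserve the same false peaks. Settle on the least damping that fades most dots but keeps known compact centers. Headwater specialists may warrant a lower value.

Next, look for overlooked regions. Fit a random forest of log cell score on smoothed record density, climate, elevation, realm and the rarity of better-known groups, tuning it by spatial cross-validation. Predict with density fixed at its maximum everywhere. Newly appearing centers are unconfirmed, which makes them useful survey targets. Choose your five from those, favoring any that persist across reasonable constants.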